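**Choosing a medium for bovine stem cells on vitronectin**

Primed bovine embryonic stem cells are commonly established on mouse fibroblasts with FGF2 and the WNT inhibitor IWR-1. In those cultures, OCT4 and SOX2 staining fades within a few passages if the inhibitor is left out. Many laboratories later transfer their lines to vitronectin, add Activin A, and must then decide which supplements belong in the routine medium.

Most people simply carry IWR-1 over as essential. Yet it appears to oppose a feeder signal, so the requirement may leave with the feeders. Grow adapted cells for four to five passages with 2.5 µM IWR-1, 3 µM of the WNT agonist CHIR99021, both, or neither, and then stain. Expect only the agonist alone to abolish OCT4 and SOX2, showing that the cells remain responsive but normally receive little WNT. Reports from different laboratories conflict, so test your own lines and retain IWR-1 if untreated cells lose markers. Permanent omission requires checks of long-term stability, karyotype and differentiation.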